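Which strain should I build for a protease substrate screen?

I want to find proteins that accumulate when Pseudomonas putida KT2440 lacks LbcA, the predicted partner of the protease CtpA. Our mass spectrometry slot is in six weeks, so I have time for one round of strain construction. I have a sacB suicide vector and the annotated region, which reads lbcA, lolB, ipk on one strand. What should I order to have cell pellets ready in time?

Best answer: Order arms flanking aacC1, the gentamicin resistance gene, with its own promoter, no terminator, and transcription pointing toward lolB. Preserve lolB's ribosome-binding site and start codon, counterselect on sucrose plus gentamicin, confirm that lbcA and the vector are gone, and keep the cassette.

Both downstream genes are essential. Even an in-frame deletion can reduce their expression, leaving you only wild type at your deadline. Limited P. aeruginosa precedent favors this cassette, although promoter rescue and transfer to P. putida are inferences. Check downstream transcripts and include a complemented strain in the screen.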